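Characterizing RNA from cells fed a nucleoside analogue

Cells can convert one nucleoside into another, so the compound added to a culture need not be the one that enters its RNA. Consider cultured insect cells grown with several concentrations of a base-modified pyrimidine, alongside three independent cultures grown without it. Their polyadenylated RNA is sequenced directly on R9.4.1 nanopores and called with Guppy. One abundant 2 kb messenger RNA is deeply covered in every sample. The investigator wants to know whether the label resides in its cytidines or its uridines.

It is tempting to total the mismatches for each reference base and choose the base that rises most. On this platform, however, roughly a tenth of calls are substitutions even in unmodified RNA, and U fares worst. Modification of either C or U can raise errors mainly at U. Removing a pooled background leaves that increase intact. One untested explanation is that the pore senses about five nucleotides together, allowing a modification to spoil fragile U calls nearby.

Pooled curves therefore serve to show dose response. The identity of the base is better inferred from the individual sites that change most.

1. Align all samples to the same reference transcript.
2. Calculate the error rate at each position as mismatches / (matches + mismatches).
3. Compare the unfed cultures to find the coverage needed for stable rates and the size of change attributable to noise. Discard poorly covered positions.
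4. Subtract the mean unfed rate at each position from the fed rate at that same position. This is the essential correction, because it keeps habitually miscalled sites from ranking high on that account alone.
5. Rank the differences, and count reference bases in the upper and lower 5%, about 100 positions each.
6. Select the base enriched in the upper group relative to both the lower group and the transcript overall.
7. Verify that enrichment persists at other cutoffs and disappears between unfed cultures.
8. Seek corroboration in indel rates and in dwell times for five-base windows centered on that base. Judge the size of any shift, since trivial shifts can yield small P-values. Unchanged raw current does not exclude modification.

The outcome suggests a parent base. It does not distinguish cytidine modifications or classify single molecules, and it is unreliable for 2′-O-methylation. Its support is limited and comes from heavily modified synthetic RNA, so sparse cellular labeling may give no clear answer. Test it on synthetic copies of the messenger containing known modified C or U.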